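A parasitologist would naturally assume that hitting Theileria stops the growth of the white blood cells it transforms. Yet some compounds cut parasite numbers while the cells multiply for days, possibly because enough parasites remain. A growth screen rejects them.

A virologist might equally expect cells entered by a cancer-treating adenovirus to fluoresce or die. In mouse tumour cells, infection can stop at early gene expression, with neither result. Both workers are waiting for a consequence that need not follow.

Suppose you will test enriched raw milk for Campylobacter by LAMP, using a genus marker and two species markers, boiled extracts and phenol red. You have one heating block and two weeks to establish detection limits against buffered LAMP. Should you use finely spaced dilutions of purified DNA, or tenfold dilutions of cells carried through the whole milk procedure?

This test also waits for a consequence, so it can overlook the event behind it.

| Event sought | Further requirement | Wrong verdict |
|---|---|---|
| Parasite loss | Host arrest | Inactive drug |
| Viral entry | Later infection steps | No entry |
| Amplification | Large pH drop | Target absent from milk |

Choose the milk procedure. With xylenol orange in shrimp, a single primer set can amplify without a colour change even though it equals buffered LAMP on purified DNA. Whether milk and phenol red behave that way needs checking.

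For each target, spike replicate target-free portions with 1 to 10,000 CFU, enrich and extract. Compare colour, a gel of those reactions, and buffered LAMP. A ladder from an unchanged tube means that the readout failed. In genus-positive samples, confirm colour negatives by buffered LAMP or qPCR for every target that falls short or has yet to be validated.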